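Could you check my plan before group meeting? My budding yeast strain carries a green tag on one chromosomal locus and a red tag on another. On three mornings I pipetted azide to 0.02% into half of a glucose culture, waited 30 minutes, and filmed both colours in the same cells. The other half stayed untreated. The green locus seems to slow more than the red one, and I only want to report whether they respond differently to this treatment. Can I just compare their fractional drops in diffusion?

Yes, compare the fractional drops as you intended. Azide comparisons become misleading when one sample is dosed directly and another after a sugar-free wash, since direct dosing slows particles much more, possibly by acidifying the cytosol further. Your two loci were filmed in the same cells, so they shared one delivery and one cytosol. For each colour and morning, calculate 1 − K(treated)/K(untreated), where K is the effective diffusion coefficient. Subtract red from green within each morning, and report the mean difference with its confidence interval, counting mornings as your replicates.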